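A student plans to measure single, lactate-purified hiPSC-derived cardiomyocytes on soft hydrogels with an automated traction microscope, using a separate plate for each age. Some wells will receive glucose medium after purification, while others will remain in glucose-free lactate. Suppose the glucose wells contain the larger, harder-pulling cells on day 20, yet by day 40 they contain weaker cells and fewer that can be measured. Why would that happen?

**Does this pattern require a faulty plate or instrument?**

No. In this kind of culture, restoring glucose can bring an early gain in size and force, followed by earlier weakening and dropout. Continued lactate can sustain force through day 40 in the cells still measurable. Reading only the first plate would therefore have picked the poorer medium for a long experiment.

**How much of the reason is understood?**

The cause remains open. Lactate-fed cells show higher mitochondrial respiration when assayed in their own medium, so they may be metabolically more mature. It is also possible that the stronger glucose-fed cells tear themselves off the gel. A missing cell has not necessarily died.

**What should the student do next?**

Separate plates cannot distinguish individual cells weakening from strong cells disappearing. Findings also differ from lab to lab, so the result needs confirming. She should split a fresh batch between the media, save about 100 cell positions in each, and measure those cells at 1 Hz on days 20, 30 and 40. She should count detachment and stopped beating separately, then stain for viability. If lactate again protects force and retention, she should omit the switch to glucose.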